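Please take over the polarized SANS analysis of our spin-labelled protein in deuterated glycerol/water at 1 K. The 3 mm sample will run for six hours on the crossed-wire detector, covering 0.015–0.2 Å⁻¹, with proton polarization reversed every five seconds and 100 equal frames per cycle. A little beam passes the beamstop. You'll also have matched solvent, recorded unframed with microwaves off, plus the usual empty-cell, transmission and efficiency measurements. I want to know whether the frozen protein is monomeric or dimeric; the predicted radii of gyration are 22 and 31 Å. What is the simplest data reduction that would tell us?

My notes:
I need one radius, good enough to separate 22 from 31 Å. The dimer's Guinier region ends near 0.042 Å⁻¹, so there is usable range above 0.015. Between 0.015 and 0.04, intensity should fall about 20% for the monomer and 36% for the dimer. Any artefact must bend the curve by something approaching that gap to fool me.

Can I just add the frames? Six hours gives 2,160 ten-second cycles, and equal time in each direction largely cancels the term linear in proton polarization. The quadratic term survives. However, five seconds is short against bulk polarization build-up at 1 K, which usually takes minutes. Even 10% polarization across the protein would shift its contrast by about a fifth, leaving a few percent in averaged intensity, mostly as a scale factor. Protons beside the label polarize faster, but a few dozen among thousands cannot move the radius by 9 Å.

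The solvent was recorded unframed with microwaves off, which would matter if I wanted the small time-dependent signal. For the summed curve, monitor normalization puts both runs on the same footing. The solvent has few protons, and any incoherent mismatch is flat and should be small beside the low-angle scattering of a hydrogenous protein in deuterated glass.

The beam passing the stop could contaminate the innermost pixels or add dead time on the wire detector. But the leak is small, appears in the background runs too, and can be excluded with the ordinary beamstop mask. Dead time mainly rescales the curve, leaving its slope alone. Multiple scattering from dilute protein in 3 mm of deuterated solvent should also be slight.

I will sum all frames over complete cycles, apply the standard transmission, empty-cell and efficiency corrections, subtract solvent, and fit a Guinier line from 0.015 to about 0.04 Å⁻¹. I am confident that this will distinguish a predominantly monomeric sample from a dimeric one without modelling the polarization.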